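It is easy to mistake every gene from fly embryo cells sorted on a breathless reporter for an airway gene. This standard airway label also lights up several other tissues. Microscopists look past them, but a sorter takes everything bright enough. A label's reputation reflects only what its users have examined, which matters for requests like this one.

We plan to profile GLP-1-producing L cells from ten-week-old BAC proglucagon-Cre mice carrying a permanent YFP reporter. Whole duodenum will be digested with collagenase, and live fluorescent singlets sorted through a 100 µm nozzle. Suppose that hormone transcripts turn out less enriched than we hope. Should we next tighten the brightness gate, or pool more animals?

Fluorescence is your only test of identity, as it is in the fly sort. Any other labelled population will dilute your hormone transcripts and contribute genes that you would assign to L cells. Your label also differs from the fly's in being permanent: after recombination, brightness no longer follows proglucagon expression. A tighter gate is therefore unlikely to help, and pooling just collects more of the mixture.

We recommend sections first. BAC proglucagon-Cre also marks hormone-negative mesenchymal cells that appear inside villi after birth and can apparently cause knockout phenotypes themselves. Chromogranin A, HuC/D and CD45 stains will not identify them. Use GLP-1, vimentin and α-smooth muscle actin on ten-week-old tissue, and count the lamina propria as thoroughly as the epithelium, across many villi. Their share needs measuring in your colony. If cores are labelled, separate the epithelium before digestion and check a pilot sort. Judge identity by position, shape and hormone together, because some real L cells express vimentin.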